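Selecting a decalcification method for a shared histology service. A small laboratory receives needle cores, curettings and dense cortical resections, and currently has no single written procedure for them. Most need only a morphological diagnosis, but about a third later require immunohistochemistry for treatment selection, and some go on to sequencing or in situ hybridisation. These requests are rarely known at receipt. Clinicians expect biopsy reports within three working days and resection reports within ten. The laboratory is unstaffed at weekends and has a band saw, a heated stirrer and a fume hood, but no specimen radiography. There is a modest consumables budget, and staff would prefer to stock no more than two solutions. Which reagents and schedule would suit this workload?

Stock 10% EDTA at pH 7.2 to 7.4 as the default, because it preserves antigens and nucleic acids, and 10% formic acid, buffered with sodium formate, for dense bone. Avoid hydrochloric and nitric acids, which damage both. Prolonged formic/hydrochloric acid treatment may also create false membranous staining with DLL3 clone SP347.

Fix biopsies overnight in buffered formalin, processing soft fragments without decalcification. Stir the rest in 20 volumes of EDTA at 37°C, changed daily. Most cores need about 24 hours and curettings 24 to 48.

Saw resections into 3 mm slabs and fix for 48 hours. Reserve tumour undecalcified or in EDTA, then give the remainder two to five days in formic acid at room temperature, changed daily.

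Check endpoints by gentle bending, or by ammonium oxalate testing for formic acid. Over weekends, rinse unfinished specimens and return them to formalin. Record each block's treatment, and validate key antibodies on decalcified tissue at your actual exposure times, including known negatives and low expressers.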